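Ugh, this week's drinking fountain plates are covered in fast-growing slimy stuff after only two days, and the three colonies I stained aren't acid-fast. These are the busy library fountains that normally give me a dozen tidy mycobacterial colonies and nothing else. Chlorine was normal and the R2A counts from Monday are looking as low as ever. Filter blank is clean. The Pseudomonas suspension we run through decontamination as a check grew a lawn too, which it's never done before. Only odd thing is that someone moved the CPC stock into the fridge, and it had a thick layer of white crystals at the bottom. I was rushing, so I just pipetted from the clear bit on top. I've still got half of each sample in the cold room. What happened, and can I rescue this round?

The CPC crystallised in the fridge, so the liquid you pipetted was too weak to decontaminate, hence the Pseudomonas lawn. Your retained halves should rescue the round.

Warm the whole stock to 30 to 37°C and mix until every crystal dissolves. Make fresh if it won't clear or you removed much liquid, since the remainder will be overstrength. Label it for room temperature storage.

Rerun today if possible, letting the samples reach room temperature before your usual treatment. Include the blank and Pseudomonas check, which should show within two days whether it worked. Mycobacteria keep reasonably well for a few days in the cold, but record the delay and any volume change.

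Discard the overgrown plates, as they won't give usable counts. If the check grows again, resample and use freshly made CPC.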